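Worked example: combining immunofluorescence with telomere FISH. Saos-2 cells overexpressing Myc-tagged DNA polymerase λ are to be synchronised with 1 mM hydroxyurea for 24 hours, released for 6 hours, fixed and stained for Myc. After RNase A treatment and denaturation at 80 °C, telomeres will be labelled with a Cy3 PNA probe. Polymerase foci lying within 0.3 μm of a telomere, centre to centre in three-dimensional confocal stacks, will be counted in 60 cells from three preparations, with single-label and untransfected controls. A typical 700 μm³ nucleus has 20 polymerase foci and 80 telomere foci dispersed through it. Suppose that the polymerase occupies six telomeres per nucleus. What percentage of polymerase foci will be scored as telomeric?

Your six occupied telomeres account for six of the 20 polymerase foci, or 30%, so the first thing to check is how much chance proximity adds. A sphere of radius 0.3 μm has a volume of about 0.113 μm³. Eighty of them cover about 9 μm³, or 1.3% of the nucleus. The 14 unrelated foci therefore contribute only about 0.18 extra matches per nucleus. Even if both signals were confined to half the nuclear volume, that would add less than two percentage points.

You could also lose real matches through localisation error, especially along the optical axis. However, the centres of bright foci can be located much more precisely than the confocal resolution limit. Errors would need to approach 0.3 μm to remove many pairs, which is unlikely with well-sampled stacks and registered channels. The 80 °C step could weaken the antibody signal, but the customary brief post-fixation protects it, and your 20 visible foci give no reason to suspect a selective loss at telomeres.

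You should expect about 6.2 of 20 foci to be scored as telomeric, or roughly 31%. That is the true 30% plus about one percentage point from chance.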